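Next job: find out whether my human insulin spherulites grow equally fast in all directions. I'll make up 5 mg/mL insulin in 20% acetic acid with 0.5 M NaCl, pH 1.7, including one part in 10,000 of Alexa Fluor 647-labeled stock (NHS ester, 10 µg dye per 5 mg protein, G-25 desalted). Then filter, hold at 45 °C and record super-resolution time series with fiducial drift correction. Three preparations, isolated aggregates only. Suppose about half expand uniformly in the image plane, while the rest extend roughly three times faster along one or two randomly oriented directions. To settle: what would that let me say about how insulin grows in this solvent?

I'll follow the label first. The dye is roughly 1% of the insulin by moles, so after dilution about one molecule in a million carries it. The amide link should survive the acid, G-25 removes most free dye, and filtration mainly removes existing aggregates. Could tagged insulin poison some growth fronts, or fail to mark them? At that rarity poisoning is unlikely, and random incorporation would give patchy counts, not a sustained threefold difference in advance.

Next, insulin joins aggregates, and I only see those near the glass. Contact could restrict growth, but a uniform surface has no preferred in-plane direction. Flow or residual drift would align the fast axes, and neighbors competing for monomer are largely excluded by choosing isolated objects.

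Finally, the image discards height. An aggregate growing fastest toward the objective could look uniform, which could shift my proportions appreciably, but projection cannot make spherical growth look threefold directional.

So I could say that insulin spherulites in this solvent at 45 °C do not all grow equally fast in all directions: in-plane uniform and strongly directional growth coexist. The half-and-half split would describe the aggregates imaged at the surface, and would not establish bulk proportions or the molecular cause.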